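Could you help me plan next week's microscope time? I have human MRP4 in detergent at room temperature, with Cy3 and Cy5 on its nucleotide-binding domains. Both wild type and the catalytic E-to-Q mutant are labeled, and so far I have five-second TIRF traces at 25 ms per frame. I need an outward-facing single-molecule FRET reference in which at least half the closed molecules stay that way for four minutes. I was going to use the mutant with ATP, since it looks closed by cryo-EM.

Book time for three samples: the mutant, wild type with 1 mM orthovanadate, and wild type alone. Your target requires a closed lifetime above 240/ln 2, roughly 350 seconds, which neither a map nor five-second traces can establish. In the related MRP1, expect only about 30 seconds with or without the mutation. Vanadate does not close every transporter either, so I cannot predict the winner.

First, give each sample 5 mM Mg-ATP and saturating substrate, and maintain all ligands during imaging. Try 10 to 20 minutes of preincubation. That interval is unvalidated, so check new fields until high-FRET occupancy stops rising.

Next, switch to 300 ms frames and lower power, cutting exposure until the dyes survive beyond four minutes. Report molecules that never close, but leave them out of the kinetics.

Finally, measure occupancy and closed dwells, distinguishing reversible drops from permanent dye loss. Apply 1/τ_closed = 1/τ_observed − k_bleach. Take whichever trap clearly outlasts untreated protein and exceeds 350 seconds. Should neither pass, use closed segments as your reference, censoring at opening when estimating bleaching.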